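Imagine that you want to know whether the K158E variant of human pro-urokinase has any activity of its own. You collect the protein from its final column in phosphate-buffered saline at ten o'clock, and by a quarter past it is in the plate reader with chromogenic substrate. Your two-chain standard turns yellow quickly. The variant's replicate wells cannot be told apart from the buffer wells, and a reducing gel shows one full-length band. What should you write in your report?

A zymogen's measured rate includes the work of any activated molecules in the tube, and with urokinase those accumulate during storage. Over weeks at 4 °C, even plasmin-resistant K158E can gain enough activity to mislead you, apparently because urokinase cuts after the glutamate at position 158. The evidence for that is slim, though you can check a stock by following its rate as it ages. When protein must wait between sessions, you keep it in 10 mM benzamidine, remove the inhibitor on a sizing column, and measure without delay.

Now look at the clock in our example. Fifteen minutes passed between purification and measurement. This protein was never stored, and it shows no extra signal to explain. Adding an inhibitor only to take it straight out would accomplish nothing.

So read the plate in the usual way. Estimate the smallest detectable rate from the scatter of your blanks, and divide it by the standard's rate at equal enzyme and substrate concentrations. Report no detectable activity, with that fraction as your upper limit.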